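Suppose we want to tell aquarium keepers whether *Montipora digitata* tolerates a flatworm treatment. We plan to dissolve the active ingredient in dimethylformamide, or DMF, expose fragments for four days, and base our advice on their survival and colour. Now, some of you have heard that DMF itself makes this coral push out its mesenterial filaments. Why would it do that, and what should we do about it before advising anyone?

The reason is still unknown. It might be mild stress, or it might be a harmless reflex for feeding or defence. But it does happen, in one clone at the very least. It increases with dose and probably starts under the customary limit of 100 µL/L. Meanwhile, four days at fifteen times that limit leave no detectable mark on survival, tissue cover, colour or photosynthetic efficiency. So you could pass your solvent control on those measures, notice filaments in a treated jar, and wrongly blame the medicine. Whether DMF also changes the medicine's toxicity is an open question.

If the ingredient requires DMF, use the same small amount in every treatment and the solvent control, and include plain seawater too. At 96 hours, put six fragments from each group under a stereomicroscope and mark ejection yes or no. Keep your health measurements, because some chemicals kill without provoking ejection.

For our flatworm treatment, we will first try stirring the ingredient directly into seawater and measuring what dissolves. If that covers the aquarium dose, we leave DMF out.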